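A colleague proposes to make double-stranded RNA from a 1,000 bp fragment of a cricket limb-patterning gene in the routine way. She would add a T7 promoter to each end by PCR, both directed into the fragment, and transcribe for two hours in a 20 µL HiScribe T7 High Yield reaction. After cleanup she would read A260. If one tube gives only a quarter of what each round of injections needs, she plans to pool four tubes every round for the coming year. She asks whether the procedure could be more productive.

The procedure will make RNA, but its template limits the yield. With one-tube T7 transcription in this kit, targets of about 120–1,500 bp give around three to seven times more duplex when the promoters face outward and each transcribes a separate copy. Pooling tubes would mean paying for that difference all year, so one round of cloning is worthwhile.

She should begin the new insert with three terminators (T7, rrnB T1, T7) that halt leftward transcription. After them come the cricket fragment, a leftward T7 promoter, a 225 bp spacer and a rightward T7 promoter. There is no benefit in lengthening the spacer. The insert ends with a second copy of the fragment and three terminators that halt rightward transcription.

The second copy must have the same orientation as the first. The promoters travel in opposite directions and so make complementary strands, whereas an inverted copy would make their products identical.

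She should verify that the finished plasmid still holds both copies, then cut it in the backbone without separating the terminators from the insert. Run-off from cut ends also works with this layout, though it can yield less.

For each 20 µL reaction, she should use 250 fmol of template for two hours at 37°C. She then adds 2 U of TURBO DNase for 20 minutes at 37°C, removes the single-stranded tails with RNase T1, and purifies. The amount in micrograms is A260 × 46.52 × dilution factor × volume in mL.

Whether her particular fragment will come out entirely full length remains to be seen, as certain targets give shorter duplexes under both layouts. A native gel alongside the absorbance reading will show this.

Had one tube been enough, the PCR template would be worth keeping. With a fourfold shortfall every round, she should build the outward-facing plasmid and set her tube count from its yield.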